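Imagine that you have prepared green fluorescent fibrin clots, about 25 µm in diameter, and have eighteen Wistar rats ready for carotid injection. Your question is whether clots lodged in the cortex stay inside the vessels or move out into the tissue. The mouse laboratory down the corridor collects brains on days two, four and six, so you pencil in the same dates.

You could end up with eighteen brains and no clots. Mice can retain fibrin for days, but in rats, clots this small may be gone from vessels and tissue alike by tomorrow. That rests on sparse evidence, so test your batch at zero, one, three, six and twenty-four hours, and work within the period when clots remain. Mix in a small, counted dose of red plastic microspheres. Because they cannot dissolve, they tell you whether the injection reached the brain. And if you want to follow wall crossing for a week, follow the microspheres.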